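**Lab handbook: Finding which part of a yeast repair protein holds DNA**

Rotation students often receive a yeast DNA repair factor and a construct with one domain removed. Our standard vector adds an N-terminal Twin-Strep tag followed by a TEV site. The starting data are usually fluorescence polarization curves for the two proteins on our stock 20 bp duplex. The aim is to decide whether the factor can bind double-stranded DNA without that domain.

Steps 2 and 3 matter most, because either can overturn the starting result.

1. **Predict DNA-binding residues along the entire sequence.** Include both ends, since a basic tail beside the tag may be a binding surface. Place tags away from such patches in new constructs.

2. **Prepare both proteins without the tag.** Digest with TEV, then remove the protease, free tag and undigested fusion. Keep some tagged stock for comparison. A tag covering a secondary surface may leave the complete factor unharmed yet cripple a truncation that relies on that surface. Neither using the same tag nor validating it on the complete factor controls for this. If digestion is impractical, make an N-terminally tagged pair and a C-terminally tagged pair.

3. **Measure every protein on 20, 40 and 60 bp duplexes.** Use about 1 nM labelled DNA and hold buffer and GC content constant. The stock probe may be too short for several simultaneous contacts, and longer ones also help reveal interference from the dye.

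4. **Compare the deletion's cost across preparations.** For each length, calculate R = KD(truncated)/KD(complete), then Q = R(tagged)/R(untagged). If Q differs from one by more than replicate error, the tag has distorted the comparison and the untagged R is the one to use.

5. **Measure oligomeric state.** Use SEC-MALS or mass photometry, because a deletion can separate subunits as well as remove contacts.

6. **Carry the controls into yeast.** Test both proteins with the tag at each end in turn, or detect untagged forms with an antibody. Similar abundance and localization do not show that binding surfaces are free.

7. **Match the claim to the evidence.** Write "required" for binding lost regardless of tagging and length, and "contributes" for weakened binding. If you tested only one fusion, name it and say that interference remains possible.

Evidence for this artefact is narrow, and its frequency is unknown. Step 4 tells you whether it affects your factor.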